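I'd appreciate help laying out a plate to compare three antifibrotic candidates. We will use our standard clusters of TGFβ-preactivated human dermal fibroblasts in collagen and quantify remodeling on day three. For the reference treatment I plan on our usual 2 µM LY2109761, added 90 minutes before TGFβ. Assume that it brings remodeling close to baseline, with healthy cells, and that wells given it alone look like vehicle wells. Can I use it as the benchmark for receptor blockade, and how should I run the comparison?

Keep your usual 2 µM as the benchmark and run the comparison as planned. LY2109761 becomes misleading in these clusters at high concentrations: suppression fades above roughly 10 µM, and 20 µM drives remodeling by itself through MEK–ERK, although SMAD is off and the cells are viable. Persistent remodeling at such a dose would call for a titration with drug-only controls. Your dose suppresses the very outcome you measure, without toxicity or stimulation, so there is nothing to troubleshoot.

1. Prepare all the clusters from one preactivated batch and embed them in the same collagen mix, so that the treatments start from comparable material.

2. Assign replicate wells to vehicle alone, TGFβ with vehicle, TGFβ with the reference inhibitor, and TGFβ with each candidate at its planned concentrations. Keep your customary compound-only wells, and spread the conditions across the plate.

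3. Bring every well to the same final DMSO concentration, staying at or under 0.2%.

4. Give the reference inhibitor its normal 90 minutes before adding TGFβ. Use that timing for the candidates too, unless their mode of action requires something different.

5. Image at 72 hours with fixed settings, and have the images scored with the treatment names hidden. Assess viability as you normally would, so that a candidate that kills cells isn't credited with a useful effect.

6. Average the clusters within each well. For each treatment, calculate percent suppression as 100 × (T − X)/(T − V), where T is remodeling with TGFβ and vehicle, X is remodeling with TGFβ and the compound, and V is remodeling with vehicle alone.

7. Repeat with independent cell preparations, carrying the reference on every plate.

Report the reduction with 2 µM LY2109761 as the effect of receptor inhibition, and rank the three candidates against it.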